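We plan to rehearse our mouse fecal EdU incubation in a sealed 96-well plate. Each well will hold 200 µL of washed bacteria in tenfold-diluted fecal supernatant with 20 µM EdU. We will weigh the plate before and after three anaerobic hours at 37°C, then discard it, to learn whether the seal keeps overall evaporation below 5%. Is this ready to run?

Best answer: The medium catches the eye, because a meager diet can depress performance and be mistaken for something else. Early-weaned mouse pups fed only recovery gel look stressed by separation, for example, when they may be malnourished. Similarly, fecal bacteria in diluted supernatant alone incorporate essentially no EdU, probably through underfeeding. Measuring their replication potential calls for a 1:1 mixture with reduced BHI, which labels about as well as pure broth.

For that failure to mislead you, though, your answer must depend on replication. Your cells will probably sit idle, but you are only measuring water escaping through a seal.

Run it as written. Dry the plate's exterior, weigh it at the same temperature both times, and divide the mass lost by the starting mass of liquid.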